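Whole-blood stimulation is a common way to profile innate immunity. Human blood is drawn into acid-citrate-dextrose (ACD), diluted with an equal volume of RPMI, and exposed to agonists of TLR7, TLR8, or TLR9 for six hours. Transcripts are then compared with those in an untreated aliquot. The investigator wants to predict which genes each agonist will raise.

Each profile arises from a ligand acting amid plasma, anticoagulant, and all blood cells, so chemistry and matrix matter alongside the receptor. Expectations from isolated mononuclear cells can therefore overpredict interferon. Classify the ligand first. For the oligonucleotides CpG-C and ORN-8L, predict mainly IL-1/NF-κB genes, with little or no interferon signature. For the small molecules R837 and R848, predict interferon, plus inflammation with R848. Score each program separately as the percentage of its genes induced at least twofold. Results vary between laboratories, so check by titrating in donor-matched blood and mononuclear cells.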